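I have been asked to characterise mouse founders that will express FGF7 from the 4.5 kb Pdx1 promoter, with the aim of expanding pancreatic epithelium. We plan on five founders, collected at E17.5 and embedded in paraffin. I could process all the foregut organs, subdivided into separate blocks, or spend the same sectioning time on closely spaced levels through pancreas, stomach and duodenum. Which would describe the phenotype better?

The second option lets one supposedly exclusive label decide where I look. But exclusivity is only ever shown among the things somebody examined, and others may share the label. I remember that the standard PCR for typing Listeria lumps certain strains into the wrong serotype, because they have gained or lost marker genes and give identical bands.

What else might answer to Pdx1? The lung bud expresses it faintly for a short while, and lung epithelium carries FGFR2b, the receptor for both FGF7 and FGF10. If I keep only abdominal organs, I could report a restricted phenotype after throwing away the evidence against it.

With FGF10 as cargo, this promoter produces lung malformation in about half of founders, sometimes in a lone lobe. The likely explanation is that the factor preserves progenitors that would otherwise stop expressing. I cannot assume that FGF7 does likewise, but I have good reason to check.

I will take the first option. Every founder's five lung lobes get their own blocks, after I save a piece of each for transgene-specific RT-PCR. I will compare branching with nontransgenic littermates and probe several levels per lobe for transgene RNA.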